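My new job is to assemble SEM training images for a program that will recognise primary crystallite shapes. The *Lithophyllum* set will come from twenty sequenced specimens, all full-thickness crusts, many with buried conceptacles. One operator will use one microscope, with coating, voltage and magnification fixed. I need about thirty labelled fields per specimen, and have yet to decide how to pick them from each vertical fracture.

People will ask whether the program might learn differences between imaging setups, but we will have only one setup.

What bothers me more is treating every spot on a fracture as an equally good example of its specimen. If appearance changes from layer to layer, even perfectly random sampling mostly captures the thickest layer. The labels then describe that layer while claiming to describe the organism.

Here the thickest layer will be perithallus, where primary crystallites often appear as frayed rhomboids or shapeless grains. Partial dissolution and regrowth might be responsible, but nobody has established that. Epithallial walls usually look irregular too. Labelling such fields by eye, I would file plate-bearing specimens under "granular", and the program would inherit my mistake. I would have guessed that the bottom of the crust was too old to be useful, yet that is where the regular plates tend to be seen.

So I will choose fields by anatomy. At low magnification I will locate the hypothallus, either the cells against the substrate or the prostrate cells growing over an old conceptacle roof. Then I will close in where two filaments meet and image the outermost layer, leaving out the radial secondary rods and the grainy lining of the lumen. I want face-on plates, roughly 0.3–0.4 µm wide, because edge-on ones resemble rods.

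Experience elsewhere is mixed, so I will first check paired hypothallial and perithallial fields in a few crusts. If the hypothallus is clearer, it will supply the training set, with the tissue recorded for every image.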